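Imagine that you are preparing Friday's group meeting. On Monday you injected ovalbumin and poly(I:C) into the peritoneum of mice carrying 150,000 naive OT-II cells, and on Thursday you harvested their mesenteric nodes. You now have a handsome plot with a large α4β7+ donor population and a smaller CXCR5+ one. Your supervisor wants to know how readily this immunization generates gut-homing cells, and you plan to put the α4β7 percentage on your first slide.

Would that percentage go up or down if you had transferred only 5,000 cells? Most of you will say up, reasoning that fewer competitors means better priming. It goes down. Transfers in the 50,000 to 200,000 range exaggerate gut homing on day 3, so your slide probably oversells the immunization. Wait until day 5 and the doses agree. CXCR5 frequency doesn't detectably care about dose, and neither does relative egress, meaning donor cells per gram of blood divided by donor cells in the nodes.

So here is your next experiment. Put in 5,000, 50,000 or 200,000 cells, keep the immunization constant, and collect nodes on Thursday and Saturday. Saturday alone would hide the problem. On each day, take the high-dose percentage minus the low-dose percentage, attach a confidence interval, and watch whether the gap closes.

Afterward, work with the fewest cells you can reliably analyze. If you need more, show a low-dose node group alongside and say that the early number depends on dose. We don't know the mechanism, or whether other receptors and regimens behave alike, so repeat this whenever you switch.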